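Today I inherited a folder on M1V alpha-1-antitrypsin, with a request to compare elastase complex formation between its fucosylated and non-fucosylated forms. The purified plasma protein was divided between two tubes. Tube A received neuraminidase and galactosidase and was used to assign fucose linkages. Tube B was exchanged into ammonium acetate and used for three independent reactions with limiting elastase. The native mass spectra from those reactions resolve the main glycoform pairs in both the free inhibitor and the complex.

Glycosidases would worry me if they had touched the binding sample. Removing M1V's sialylated tips erases the advantage of core fucose, although the fucose itself survives. But only tube A was digested, and all the binding data come from tube B, whose glycans are intact.

I can proceed normally. I will pair peaks 146 Da apart, calculate complex intensity over free intensity for each, and divide the monofucosylated ratio by the non-fucosylated one. The mean and uncertainty across the three reactions will describe the sialylated protein directly.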